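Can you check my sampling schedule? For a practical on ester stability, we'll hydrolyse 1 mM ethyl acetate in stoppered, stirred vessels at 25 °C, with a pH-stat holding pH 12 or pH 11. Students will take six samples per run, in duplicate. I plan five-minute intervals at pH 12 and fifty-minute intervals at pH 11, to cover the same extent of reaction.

You are predicting one rate from another with a standard rule, which goes wrong if the substance differs from those the rule describes. Polymers of 2-(dimethylamino)ethyl acrylate are an example. Between pH 7.4 and 5 they slow about 6.5-fold in a fast early phase and 22-fold later, instead of 250-fold, probably because neighbouring amines alter the esters' surroundings.

Ethyl acetate, however, is a small neutral ester, and its alkaline hydrolysis is the textbook case of a rate proportional to hydroxide. At fixed pH, each run follows a single exponential, and dropping from 12 to 11 lengthens the half-life tenfold. Keep your two sampling intervals, book five hours for the slower run, and fit one rate constant to each.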